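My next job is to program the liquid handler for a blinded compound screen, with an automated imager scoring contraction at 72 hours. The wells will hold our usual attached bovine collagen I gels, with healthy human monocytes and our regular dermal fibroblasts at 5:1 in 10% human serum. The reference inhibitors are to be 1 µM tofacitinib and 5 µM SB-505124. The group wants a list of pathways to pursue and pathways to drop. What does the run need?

One dispense at setup would be easiest, but it would defeat one of my own references. These gels contract strongly despite tofacitinib given at the start, although the same dose at 24 hours inhibits them strongly. Using a robot won't change that. Nor can I shift the whole dispense by a day, because SB-505124 works at the start and not at 24 hours.

Since the reason hasn't been worked out, I can't predict which time would suit the coded compounds. Each needs two sets of wells, one dosed at 0 hours and the other left without drug until 24 hours. I'll dispense matching vehicle in both passes and keep the tips clear of the gels.

I also need a viability readout so that toxic compounds don't score as hits. If tofacitinib looks inactive in both sets, I'll check phospho-STAT3 suppression before trusting that.

I'm programming two passes, with SB-505124 as the first reference and tofacitinib as the second. No pathway gets dropped on one pass alone.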